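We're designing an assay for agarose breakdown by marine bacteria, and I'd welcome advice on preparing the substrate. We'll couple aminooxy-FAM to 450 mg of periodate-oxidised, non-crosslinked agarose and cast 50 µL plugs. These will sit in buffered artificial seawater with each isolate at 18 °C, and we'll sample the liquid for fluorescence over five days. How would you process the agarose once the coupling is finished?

Start from what your readout assumes, which is that label can leave the solid only by being cut off. A matrix that has been steeped in reagent may also act as a slow-release depot. It yields too little to notice in a short rinse, but a good deal over a long incubation.

Agarose does this with FAM, and because only its chain ends get labeled, the residue can be as large as the bound pool. Your five-day incubation would collect that residue as though it were digestion product. Inactive isolates could look active, and weak degraders could disappear into a high blank.

Water leaves unbound dye behind even after weeks, so use solvents. Rinse the filtered product with 300 mL water, 450 mL acetone and 15 mL DMSO. Dissolve it completely in 60 mL DMSO, which probably releases the dye by separating the chains, and add acetone until precipitation ends. Filter, rinse with 300 mL acetone and soak overnight in 600 mL. After final water and acetone rinses, air-dry it for two days in darkness. Agarose treated this way has no detectable mobile dye.

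Confirm that for your batch by photobleaching several 10 µm spots in a recast 1.5% gel, using a water-washed scrap as the positive control. Record for 500 seconds, extending one run beyond an hour. If the purified gel regains fluorescence, dissolve, precipitate and soak it again before casting plugs.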